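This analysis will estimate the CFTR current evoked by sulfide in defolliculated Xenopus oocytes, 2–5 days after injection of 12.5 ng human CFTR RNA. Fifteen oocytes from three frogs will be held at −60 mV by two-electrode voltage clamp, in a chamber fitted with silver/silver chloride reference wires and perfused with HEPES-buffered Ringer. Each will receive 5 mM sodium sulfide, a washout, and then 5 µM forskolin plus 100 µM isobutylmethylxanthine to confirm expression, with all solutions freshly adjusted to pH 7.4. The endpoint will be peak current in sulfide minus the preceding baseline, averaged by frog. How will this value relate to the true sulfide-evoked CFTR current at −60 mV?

Subtracting the baseline assumes that the membrane sits at the same voltage before and during sulfide. That depends on the bath reference, and here the silver/silver chloride wires meet the perfusate. Silver sulfide is far less soluble than silver chloride, so millimolar sulfide rapidly converts the wire surface and drives its potential negative. Matching pH does not prevent this. The shift could be roughly tens to hundreds of millivolts.

The amplifier will still report −60 mV while driving the real membrane potential more negative. Extra inward current then flows through leak, endogenous channels and any open CFTR, with the same sign as CFTR activation. As a rough example, a 100 mV error across 2 to 10 µS gives 0.2 to 1 µA, comparable to a real response. Genuine CFTR current is also inflated by the larger driving force. The offset is absent from the baseline and repeats in every frog, so neither subtraction nor averaging removes it. Forskolin confirms only expression.

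Sulfide or the added salt might also affect endogenous conductances, although this is probably smaller than the electrode error.

The endpoint will therefore most likely overestimate the inward CFTR current, and could show a substantial response even if the true one is zero. The reference and ground wires should be isolated behind 3 M KCl agar bridges, with the offset checked by applying sulfide while the voltage electrode is in the bath. The measurement should then be repeated alongside water-injected oocytes and a CFTR inhibitor. The inhibitor alone would not fix the voltage error.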